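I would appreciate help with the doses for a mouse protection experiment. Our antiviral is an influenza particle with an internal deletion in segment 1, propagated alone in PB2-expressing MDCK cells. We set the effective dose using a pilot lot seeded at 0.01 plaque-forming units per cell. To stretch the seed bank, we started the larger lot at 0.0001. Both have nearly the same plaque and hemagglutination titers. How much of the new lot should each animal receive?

Most people would carry over the same plaque units per mouse, but that could badly underdose your animals. Your cells provide PB2, so particles without the deleted segment should grow and register in both titers. With sparse seeding, co-infection rarely restores the segment, and these inactive particles probably accumulate. Suppression can be over tenfold weaker.

Compare the lots before setting a dose. In replicate, measure deletion-junction copies in released particles by RT-qPCR and divide by the mean for segments 5 and 8. A lower ratio with agreeing references suggests loss, although only indirectly. Check all segments for new deletions by RT-PCR.

Most importantly, test both lots in ordinary MDCK cells at a challenge multiplicity of 0.01, and count output plaques on ordinary cells. A heavy challenge can conceal the difference.

If the new lot is weaker, screen seeding from 0.1 to 0.0001 in tenfold steps, harvest at each titer peak, and remake it under the best-interfering condition. Confirm the dose in a small animal pilot, because MDCK assays with trypsin largely miss interferon-mediated protection.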